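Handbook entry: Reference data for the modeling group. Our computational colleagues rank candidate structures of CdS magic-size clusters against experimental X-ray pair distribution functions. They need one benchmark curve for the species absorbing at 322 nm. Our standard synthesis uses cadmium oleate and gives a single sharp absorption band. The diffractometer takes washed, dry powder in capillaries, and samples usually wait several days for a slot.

1. Synthesize the benchmark batch from cadmium phenylacetate. Washing can turn some oleate clusters into ordinary quantum dots, which would favor oversized, overly ordered models.
2. Book the slot first, vacuum-dry quickly, and control temperature until the scan ends. Even powder can switch to the 311 nm isomer at 15 °C and back at 50 °C, so refrigeration is no safeguard.
3. Record absorption before washing, after each wash, after drying and after scattering, because experience with these ligands varies between labs. Reject material showing a shifted band or new longer-wavelength absorption.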